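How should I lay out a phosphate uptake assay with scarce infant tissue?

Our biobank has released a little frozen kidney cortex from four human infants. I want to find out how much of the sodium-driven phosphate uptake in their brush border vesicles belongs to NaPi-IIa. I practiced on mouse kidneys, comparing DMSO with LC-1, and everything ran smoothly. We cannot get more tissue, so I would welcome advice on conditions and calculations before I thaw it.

Measure NaPi-IIa with the selective inhibitor BAY-767, and keep LC-1 as a third arm. Despite its published target, LC-1 shuts down the whole SLC34 family, meaning NaPi-IIa, NaPi-IIb and NaPi-IIc. The last two contribute next to nothing in mice, which is why your practice went well. In people they carry roughly 20–40% of uptake, all of which your layout would credit to NaPi-IIa.

Reserve some human vesicles for dose curves of both compounds, spanning 1 nM to 100 µM, because potency in cultured cells may not carry over. Inhibition is generally greatest with 100 µM in the uptake solution, and neither dissolves beyond that.

Then allow eighteen reactions per infant: three treatments, in NaCl and KCl solutions, in triplicate. Hold DMSO at 1% everywhere. Ten seconds at pH 7.4 and 25°C keeps uptake linear, even with frozen tissue.

Take the NaCl-minus-KCl difference for vehicle (V), BAY-767 (S) and LC-1 (P). Work out each donor's percentages without pooling across sex or age group.

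- NaPi-IIa accounts for 100 × (V − S)/V.
- NaPi-IIb and NaPi-IIc jointly account for 100 × (S − P)/V.
- Unidentified non-SLC34 transporters account for 100 × P/V.

Confirm that V ≥ S ≥ P within error, and that both drugs spare sodium-dependent leucine uptake and phosphate uptake in KCl. See whether the dose curves flatten, too. If BAY-767 falls short of saturation, NaPi-IIa reads low and NaPi-IIb/c high, while any spillover onto NaPi-IIb/c reverses that bias. If LC-1 falls short, the non-SLC34 portion reads high.

Expect NaPi-IIa near 60% in infants, though that guide rests on few kidneys, so rely on your own donor values. If you cannot obtain a selective compound, label 100 × (V − P)/V as total SLC34 activity.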